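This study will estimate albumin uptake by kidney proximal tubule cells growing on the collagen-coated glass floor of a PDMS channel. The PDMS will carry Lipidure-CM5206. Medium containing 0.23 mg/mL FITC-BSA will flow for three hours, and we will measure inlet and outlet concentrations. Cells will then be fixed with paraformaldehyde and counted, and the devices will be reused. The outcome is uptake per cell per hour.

Albumin retained by the device would be counted as uptake, so surface preparation is specified in advance. Applying Lipidure in pure ethanol can leave PDMS adsorbing albumin like an untreated surface. We will use 0.5 wt% in 1:9 (v/v) absolute ethanol/chloroform, which lowers this background.

Coating will take place in a fume hood, with a short contact time first checked for deformation on a spare. Fully dried devices will be autoclaved (120 °C, 20 min) before collagen and cells are added.

For each run, the removal rate will be Q × (Cin − Cout), where Q is flow rate and Cout is the concentration in the pooled effluent. Because the floor has no polymer protection, matched cell-free devices will also contain collagen.

Between runs, devices will be washed with ethanol and heat-sterilised. Albumin adsorption on this coating remains low over several such cycles. Fixative carryover is a separate matter, so devices with declining cell health will be retired.

We will report removal with cells minus removal without cells, divided by cell count.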